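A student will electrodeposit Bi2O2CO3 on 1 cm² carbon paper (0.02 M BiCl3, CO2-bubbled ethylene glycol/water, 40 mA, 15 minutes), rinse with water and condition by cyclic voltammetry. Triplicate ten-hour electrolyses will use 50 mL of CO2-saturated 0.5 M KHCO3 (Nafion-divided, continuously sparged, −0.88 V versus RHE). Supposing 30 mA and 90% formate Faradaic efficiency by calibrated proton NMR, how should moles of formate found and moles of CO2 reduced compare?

Passing 30 mA for ten hours delivers 1,080 C. At 90% efficiency and two electrons per formate, that gives 5.0 mmol, each ion containing one carbon.

Could that carbon come from the electrode? The 36 C deposition yields roughly 0.2 mmol of carbonate at most. A few milligrams of glycol surviving rinsing would supply only around 0.1 mmol of carbon, and carbon paper is essentially inert at this potential. These sources are far too small to matter. Bicarbonate exchanges with the sparged CO2, which replenishes it.

The amounts should therefore match essentially one to one: **about 5.0 mmol of formate from about 5.0 mmol of CO2 reduced to it**.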